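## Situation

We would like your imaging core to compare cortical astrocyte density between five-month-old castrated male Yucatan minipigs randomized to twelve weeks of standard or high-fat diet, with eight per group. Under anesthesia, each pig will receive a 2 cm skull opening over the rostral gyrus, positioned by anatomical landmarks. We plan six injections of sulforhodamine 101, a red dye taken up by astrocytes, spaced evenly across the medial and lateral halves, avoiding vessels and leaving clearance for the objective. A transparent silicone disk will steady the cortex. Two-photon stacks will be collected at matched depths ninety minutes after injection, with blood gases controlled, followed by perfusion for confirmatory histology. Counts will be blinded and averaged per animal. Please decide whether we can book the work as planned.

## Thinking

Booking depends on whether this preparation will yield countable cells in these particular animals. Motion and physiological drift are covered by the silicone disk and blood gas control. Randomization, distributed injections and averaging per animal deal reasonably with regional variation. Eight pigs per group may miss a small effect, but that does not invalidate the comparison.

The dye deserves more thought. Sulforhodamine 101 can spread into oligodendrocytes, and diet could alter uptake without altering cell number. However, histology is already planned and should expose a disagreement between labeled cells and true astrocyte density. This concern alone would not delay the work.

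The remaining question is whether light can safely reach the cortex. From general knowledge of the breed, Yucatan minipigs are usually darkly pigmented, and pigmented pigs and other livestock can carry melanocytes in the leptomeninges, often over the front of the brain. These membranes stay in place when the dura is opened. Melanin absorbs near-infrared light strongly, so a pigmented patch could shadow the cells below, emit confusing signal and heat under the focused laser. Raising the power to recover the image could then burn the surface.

The procedure itself makes that manageable. The surface is exposed, the disk is transparent, and each site is chosen under direct view to avoid vessels. A dark patch would be visible at the same moment and could be avoided in the same way. Nothing stated suggests extensive pigment in this herd, and randomization gives it no reason to favor one diet. It does not warrant a separate pilot.

Could anything cover a site after it has been chosen? In growing pigs, bone remodeling and tissue ingrowth could change which cortex an opening exposes, but those processes take days to months. Here the skull is opened for a single terminal session, and imaging follows injection by ninety minutes. The feeding period therefore cannot move the rim over any labeled field. Objective clearance is already allowed for, so sites in both the medial and lateral halves should remain reachable, and their even spacing improves the sample from each animal.

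The full series can be booked as planned. Keep the 2 cm opening and the six distributed injections, collect the stacks at matched depths, and compare the blinded per-animal averages between diets, with histology providing the intended confirmation.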